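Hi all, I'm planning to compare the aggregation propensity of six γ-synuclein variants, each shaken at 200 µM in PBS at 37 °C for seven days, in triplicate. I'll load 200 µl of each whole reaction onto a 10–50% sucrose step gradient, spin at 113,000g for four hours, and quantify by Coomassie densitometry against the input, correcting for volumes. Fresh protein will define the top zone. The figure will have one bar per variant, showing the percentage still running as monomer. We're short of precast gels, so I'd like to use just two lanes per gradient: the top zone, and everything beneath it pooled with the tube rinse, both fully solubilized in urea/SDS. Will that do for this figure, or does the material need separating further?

Your bar needs only the amount in the top zone relative to the input, so the issue is whether anything lands on the wrong side of that one cut. A γ-synuclein monomer is small and disordered. Assuming a typical coefficient of a little over 1 S, it would move only about 2 mm in water during your spin, and less in sucrose, so it stays near the load. Fibrils and large oligomers travel well into the gradient or pellet. Whether they stop at an interface or reach the bottom makes no difference to your number, so separating them would spend gels on something you aren't plotting.

A dimer or trimer would barely outrun the monomer, and a loose assembly might fall apart as it leaves the concentrated sample. Either could count as top zone material. However, extra fractions from this gradient would not cleanly resolve the first or recover the second, and your stated quantity, the percentage running as monomer against a fresh protein reference, already respects that limit.

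Aggregates could also stick to the tube or refuse to enter the gel, but your rinse and urea/SDS treatment address both. Loading the whole reaction avoids discarding anything beforehand, and comparing the two lanes with the input will expose substantial losses.

Pooling does dilute the lower material, so a variant that hardly aggregates may give a faint second band. That weakens the recovery check slightly, but the bar comes from the top band. At roughly 13 kDa, you are loading about half a milligram per gradient, which is ample for Coomassie. The likelier risk is saturating the strong bands, which would flatten differences between variants.

I'm confident that two lanes per gradient will do for this figure. Go ahead without further separation, diluting the top zone and input samples into the stain's linear range.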